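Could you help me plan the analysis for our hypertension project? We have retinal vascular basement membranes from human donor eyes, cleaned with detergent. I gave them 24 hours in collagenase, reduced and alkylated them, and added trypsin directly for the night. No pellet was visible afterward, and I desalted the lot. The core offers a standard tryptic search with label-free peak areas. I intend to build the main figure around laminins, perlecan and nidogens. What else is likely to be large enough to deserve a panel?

You added trypsin directly and kept everything, so whatever collagenase released is still in your sample. That means collagen IV deserves a main panel. Although its fragmented helix largely escapes a tryptic search, expect its combined chains to give about three to five times the signal of nidogen 1. Its resistant NC1 domains are the probable source, though this has not been demonstrated.

I would proceed as follows.

1. Examine any saved digest under the microscope to confirm that the membranes dissolved.
2. Have the core inject 2 µg three times and run its usual search.
3. Remove cellular proteins, then plot 100 × protein area / total matrix area for chains and families.
4. Look for collagen IV at very roughly 15–20%, possibly behind the laminins, with α1 about twice α2. Let your replicates define how close is close enough.
5. If it comes out minor, review solubilization and the NC1 peptide intensities before accepting the result.

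Treat that percentage as a lightly supported guide to signal. It does not give collagen's fraction by weight.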